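Cells carrying a lipid-tagged version of the mouse protein TMC1 produce electrical currents that show it has reached their surface. Even so, a chemical label for surface proteins barely marks it. The groups that the label needs are probably pressed against the membrane or otherwise engaged.

Bacteria can be just as deceptive. Change one amino acid in an exported protein, and antibodies may stop finding it on intact cells, although it still arrives and functions. Its new shape probably hides their footholds. In either case, being on the surface does not guarantee being detectable there.

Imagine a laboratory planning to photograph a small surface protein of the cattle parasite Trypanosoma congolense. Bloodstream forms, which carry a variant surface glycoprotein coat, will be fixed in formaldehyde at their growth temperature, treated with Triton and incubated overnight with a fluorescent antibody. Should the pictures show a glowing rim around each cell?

Again a label must reach a site in cramped surroundings, and any site it misses will look vacant. Here the coat could do what the membrane and the altered fold seem to do, leaving a dark rim and the mistaken impression that the protein lives elsewhere.

In the related T. brucei, fixation at 37°C can erase staining of proteins beneath the coat, probably by cross-linking it into a roof that Triton leaves standing. For T. congolense this remains a suspicion. To test it, chill half the cells with five volumes of ice-cold glucose-containing buffer, wash at 4°C, and fix in 3% paraformaldehyde for ten minutes at 0°C. Fix the rest warm, and photograph both identically, with and without Triton. If the rim appears only after cold fixation, use that preparation.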